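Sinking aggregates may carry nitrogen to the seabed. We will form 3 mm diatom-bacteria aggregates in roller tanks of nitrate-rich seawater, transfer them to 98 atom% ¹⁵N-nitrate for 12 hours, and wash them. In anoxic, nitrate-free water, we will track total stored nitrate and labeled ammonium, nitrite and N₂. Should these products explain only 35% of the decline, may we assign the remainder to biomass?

A reviewer's reflex is to ask about bacterial denitrification, but N₂ is already on your list. The weak point is estimating a sink by difference when the source was stocked before the label arrived. Everything made from the earlier stock lands in the remainder, whichever route it really took.

Your diatoms will fill up with ordinary nitrate in the roller tanks. Its conversion to dissolved products and gas would be reported as assimilation, inflating the export you infer.

Without starvation, a store may be only a third or so labeled, enough to explain your entire gap, and starving first can still leave it near half. Please add at least three time-zero samples of washed aggregates per batch. Measure labeled and total nitrate in the same freeze-thaw extracts, corrected for adhering water. Divide each product's excess ¹⁵N gain by the labeled fraction, counting ³⁰N₂ twice, and sum the results. If a deficit survives, test for assimilation by measuring organic ¹⁵N directly.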